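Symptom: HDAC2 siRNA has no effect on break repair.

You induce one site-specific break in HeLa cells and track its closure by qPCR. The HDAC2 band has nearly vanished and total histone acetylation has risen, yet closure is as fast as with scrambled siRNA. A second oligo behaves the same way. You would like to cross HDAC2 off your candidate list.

A protein that is scarce in a lysate can still be plentiful at one break. Keep HDAC2 listed until you have run ChIP for it and for H3K56ac next to the cut, from before induction through late repair. Convert to percent input, subtract IgG, and take the knockdown-to-scrambled occupancy ratio at each time with clear control binding. Scale acetylation to total H3. Late binding with fading acetylation suggests that active enzyme remains, so retest with a knockout or degron. Cross HDAC2 off only if repair is normal while binding stays near background and acetylation remains high.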